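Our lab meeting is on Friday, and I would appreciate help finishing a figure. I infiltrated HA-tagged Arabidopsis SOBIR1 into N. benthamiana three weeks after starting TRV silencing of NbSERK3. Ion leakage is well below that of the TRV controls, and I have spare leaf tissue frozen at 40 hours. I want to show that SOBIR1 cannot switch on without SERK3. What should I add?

That headline could mistake missing SOBIR1 for inactive SOBIR1. Although a kinase-dead mutation increases its accumulation, SERK3 silencing decreases it, which alone might reduce leakage.

For Friday, immunoprecipitate the receptor from equal amounts of protein from your frozen tissue, and label the result confounded if levels dropped. Afterwards, co-express SOBIR1 in unsilenced leaves with wild-type BAK1 or untagged dominant negatives D416N and C408Y, tested separately. Match receptor abundance and measure its Pro-Q Diamond to Sypro Ruby ratio. If the variants reduce both leakage and that ratio, you have support for a signalling role.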